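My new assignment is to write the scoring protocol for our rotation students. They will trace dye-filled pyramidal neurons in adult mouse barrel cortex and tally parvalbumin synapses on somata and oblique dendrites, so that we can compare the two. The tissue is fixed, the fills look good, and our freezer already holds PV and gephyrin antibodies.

Ordinarily I would write "count PV next to gephyrin," but that instruction is harsher on cell bodies. Up to about a third of their PV synapses have no detectable gephyrin, whereas dendrites lose nearer a tenth. Telling students to accept only convincing puncta would probably widen the gap, because somatic gephyrin is often tiny even when present.

I'll order VGAT and GABA-A α1 antibodies. The scoring sheet will have one column for every PV contact and another for those containing VGAT and facing α1 on the traced cell, initially within 0.15 µm in 3D. Nobody gets to cross out a contact over gephyrin.

The protocol also needs an answer key built independently of the receptor stain, ideally from electron microscopy. I'll work out what fraction we recover on somata and, separately, on obliques. Each tally gets divided by its own fraction after we remove chance hits, which an offset α1 image will estimate.

That key matters because my gephyrin figures have a narrow evidence base, and I have no established miss rate for α1.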